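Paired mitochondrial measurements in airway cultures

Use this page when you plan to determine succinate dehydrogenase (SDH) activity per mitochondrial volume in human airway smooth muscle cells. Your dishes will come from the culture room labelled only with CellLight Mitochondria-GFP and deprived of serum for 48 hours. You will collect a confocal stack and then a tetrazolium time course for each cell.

A rate measured after imaging reflects any effect of the label. Routine MitoTracker Green loading lowers SDH activity in these cells, but your dishes carry matrix-targeted GFP, which makes no detectable difference. Proceed normally.

1. Select evenly fluorescent cells, so that thresholding captures the whole network.
2. Calculate mitochondrial volume over cell volume from GFP in every dish, since MitoTracker Red gives smaller values.
3. Fit the linear optical density rise at 570 nm, because its slope gives the rate.
4. Divide that rate by the volume fraction to allow for mitochondrial content, and record the result.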